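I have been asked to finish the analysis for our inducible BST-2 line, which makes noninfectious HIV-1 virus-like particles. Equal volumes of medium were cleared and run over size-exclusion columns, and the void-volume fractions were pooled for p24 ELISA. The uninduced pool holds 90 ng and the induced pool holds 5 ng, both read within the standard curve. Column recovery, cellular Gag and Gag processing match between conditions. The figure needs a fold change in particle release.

What could be contributing to this signal? With medium that has only been cleared, I would worry about free p24. Tethering need not retain it, so it can become most of the restricted sample, and a ratio of 5–8 can hide a particle ratio of roughly 20–40. I would then call the ratio a probable lower bound. Not every lab sees that gap, so anyone with such samples should check by comparing pellet and input p24.

These readings, though, come from the void volume. Particles elute there, while soluble capsid enters the resin and comes off later. The free antigen was gone before the plate was loaded, and matching recovery tells me that the columns did not favor either sample. Pelleting would only add a chance to lose material.

I can simply divide: 90 / 5 = 18. Cellular Gag is equal, so normalizing changes nothing. I will report that induction lowered particle-associated p24 release 18-fold, and note that this reflects particle number provided Gag content per particle is comparable.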